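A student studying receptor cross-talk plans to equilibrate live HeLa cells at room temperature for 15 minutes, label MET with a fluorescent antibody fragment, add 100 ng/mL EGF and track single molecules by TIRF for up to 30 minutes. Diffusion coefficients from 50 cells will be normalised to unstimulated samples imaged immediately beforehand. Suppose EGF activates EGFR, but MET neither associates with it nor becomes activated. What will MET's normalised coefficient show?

EGF at 100 ng/mL, roughly 16 nM, is enough to activate much of the cell's EGFR, which drives receptor clustering, lipid signalling and actin remodelling. One might therefore wonder whether it could slow membrane proteins generally, making MET appear to respond without any interaction.

For that to happen, EGF would have to appreciably change the viscosity, crowding or cytoskeletal confinement of the basal membrane that TIRF observes. HeLa cells carry very roughly tens of EGFR molecules per square micrometre, among tens of thousands of membrane proteins, so clustering them adds almost no crowding. The lipids turned over in signalling are a small fraction of the bilayer. Actin changes are more plausible, but ruffling is concentrated at the cell edges and upper surface, and both it and endocytosis are damped at room temperature. Any resulting shift in MET's average mobility should be small compared with the slowing caused by its own activation and dimerisation. The controls are also imaged immediately beforehand at the same temperature, which limits drift between the measurements.

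MET's normalised diffusion coefficient should therefore be close to 1.0, within cell-to-cell and sample-to-sample scatter. EGFR itself will slow as it dimerises and clusters, but only MET is labelled, and it gains no new partner. The 50 treated cells should give essentially the same distribution as the unstimulated cells, correctly indicating no detectable cross-talk in MET mobility.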